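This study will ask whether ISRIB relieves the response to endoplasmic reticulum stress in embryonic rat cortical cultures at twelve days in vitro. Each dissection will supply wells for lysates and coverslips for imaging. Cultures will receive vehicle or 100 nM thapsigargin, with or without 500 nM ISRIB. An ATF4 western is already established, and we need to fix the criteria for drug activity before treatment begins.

We will measure translation directly in neurons, because ISRIB can partly restore it while ATF4 stays almost fully induced. A criterion based on the western alone could miss an active drug.

After five hours of treatment, coverslips will receive 50 µM homopropargylglycine in methionine-free medium for 30 minutes, followed by click detection in MAP2-positive cells. Cycloheximide will define background.

An added arm will combine thapsigargin with 2 µM GSK2606414, since PERK inhibition should suppress neuronal ATF4 where ISRIB does not. ATF4 suppression in parallel HEK293 cultures will verify the ISRIB stock. At 6 and 24 hours, we will score background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells, because the latter should respond to ISRIB.

Every outcome will be expressed as (stress − stress with drug)/(stress − vehicle). Partial reversal for translation with little for ATF4 will count as selective activity, supported by persistence of CHOP and heme oxygenase 1. Evidence for this separation is limited and varies between laboratories, so we will test for it in each preparation.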